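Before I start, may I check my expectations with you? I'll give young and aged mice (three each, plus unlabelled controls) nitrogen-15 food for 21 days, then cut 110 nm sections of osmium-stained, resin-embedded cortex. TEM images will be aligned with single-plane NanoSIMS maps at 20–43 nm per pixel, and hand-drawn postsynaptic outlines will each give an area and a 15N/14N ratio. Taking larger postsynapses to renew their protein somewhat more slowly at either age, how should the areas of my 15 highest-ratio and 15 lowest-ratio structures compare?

After 21 days of labelling, faster protein renewal gives a higher 15N/14N ratio. The question is whether outline size could influence that ratio independently of turnover. Enlarging an outline over uniform material increases both isotope counts proportionally, so area itself cancels. Resin contributes little nitrogen and mainly lowers the counts.

Small outlines do collect fewer ions, making them noisier and more likely to appear at both extremes. To erase the expected contrast, counting noise would have to rival the real variation between structures. As a rough estimate, a postsynaptic profile 300 nm across covers 40 to 180 pixels. Three weeks of labelling should put 15N far above natural abundance, and a total of a thousand 15N counts would give about 3% counting error. That is unlikely to dominate the ranking, and the recorded counts allow a direct check.

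Beam blur and imperfect alignment also mix neighbouring material into small outlines more strongly. With a beam roughly 50 to 100 nm wide and profiles several hundred nanometres across, this should mainly pull the smallest structures towards the surrounding ratio. Reversing the trend would require a substantial, consistent contrast with those surroundings, and nothing described suggests one.

Finally, a 110 nm section can graze a large postsynapse and make it look small. This adds considerable scatter and weakens the relationship, but larger structures still yield larger profiles on average.

The 15 highest-ratio structures should therefore have a smaller average area than the 15 lowest-ratio structures, with overlapping ranges. Because the assumed dependence is modest, the gap may be modest too, and need not reach significance. Ranking should be done within each age, with attention to individual mice, so that overall labelling differences do not select the extremes. Plotting ratio against area for all outlines should show the same shallow downward trend.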